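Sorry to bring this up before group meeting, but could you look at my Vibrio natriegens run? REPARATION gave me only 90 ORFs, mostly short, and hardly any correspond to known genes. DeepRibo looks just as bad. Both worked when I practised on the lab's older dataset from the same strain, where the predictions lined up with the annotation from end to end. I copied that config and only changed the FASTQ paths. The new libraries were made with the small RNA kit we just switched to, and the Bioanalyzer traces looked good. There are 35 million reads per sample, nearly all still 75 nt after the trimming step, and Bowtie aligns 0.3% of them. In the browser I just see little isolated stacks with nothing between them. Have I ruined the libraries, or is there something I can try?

Your libraries are probably fine. The new kit almost certainly uses a different 3' adapter, and your copied config is still looking for the old one. Footprints are roughly 20 to 40 nt, so reads that remain 75 nt long still carry adapter and cannot align end to end. With only 0.3% aligned, both callers had almost nothing to work with.

Look up the adapter and trimming instructions in the kit manual, then check them against FastQC and a few dozen raw reads. You should see the same sequence beginning about 20 to 40 bases into most reads. Check for other additions too, because some kits put random bases or a UMI beside the insert, while template-switching kits add a poly(A) tail and a few leading bases. These also need removing, with any UMI extracted before it gets trimmed away.

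Test on 100,000 raw reads using cutadapt with the new adapter and -m 20 -M 45 --discard-untrimmed, allowing for any extra bases in those length limits. This takes minutes, so you may have an answer before the meeting. Most reads should contain adapter, and total alignment should rise sharply. Count rRNA and multimapping reads in this test, since V. natriegens has many rRNA operons and a unique-only filter would hide the improvement. Then rerun everything in a fresh output directory so that the pipeline cannot reuse the old files, and check that coverage runs along the ribosomal protein genes before calling ORFs.

If the reads shorten but still fail to align, try Bowtie2 in local mode. Consistent clipping at either end reveals leftover bases. If that fails too, BLAST the commonest unaligned reads to check for contamination or a sample mix-up. I would only consider remaking the libraries if they prove to be nearly all adapter dimer or rRNA.

For group meeting, you can say that trimming failed after the kit change and you are reprocessing the raw data.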